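Still visible, so not ready: that would be my hasty verdict on a wheat section being cleared for RNA imaging. Animal protocols demand transparency. Yet wheat can give good data without becoming transparent, probably because its cell walls survive the treatment, and I would have binned usable slides.

I would have lost fly mutants too. After a transposon is excised, a normal-sized PCR band suggests an intact gene, but the protein can still be undetectable, possibly through a small regulatory lesion elsewhere. Both tests demand a sign that some real successes never show.

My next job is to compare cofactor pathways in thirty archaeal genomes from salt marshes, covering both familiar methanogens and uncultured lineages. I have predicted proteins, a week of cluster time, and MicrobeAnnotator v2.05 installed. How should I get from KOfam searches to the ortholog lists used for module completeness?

The sign demanded here is a high bit score, which true but distant homologs may lack. Proteins from the uncultured lineages could be my opaque sections, and I might report pathway losses that never occurred.

Nothing in my reading predicts the reverse hazard, which I simply have to know: this version admits any hit to a profile that has no threshold.

I'll remove those orthologs first and keep ordinary passing hits. For proteins left unannotated, I'll take unfiltered hits reaching half the threshold at e-values of 1e-5 or below, and assign an ortholog only if they are unanimous. That rule has only computational support, in bacteria, so its benefit for archaea is a suspicion. I'll compare completeness before and after, and check decisive rescues against reference alignments, conserved domains and neighboring genes.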